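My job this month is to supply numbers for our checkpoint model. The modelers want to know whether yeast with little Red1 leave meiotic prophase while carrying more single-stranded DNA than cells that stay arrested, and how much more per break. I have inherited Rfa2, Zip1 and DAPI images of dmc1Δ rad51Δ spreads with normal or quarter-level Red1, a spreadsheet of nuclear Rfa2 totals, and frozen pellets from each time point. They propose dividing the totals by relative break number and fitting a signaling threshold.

Any threshold they fit will inherit the errors in my DNA estimate. Those totals can include big RPA clumps lying in DAPI-poor space, which turn up even when breaks cannot be resected and are more frequent at low Red1. I would be crediting the escaping cells with DNA they may not have. Dividing by their break level, roughly three quarters of normal, would leave that bias in the answer.

So the pellets matter most. I'll run a hotspot Southern and look for the downward smear of resected fragments, plus the bands above the parental fragment that appear when long tracts destroy restriction sites. My index is upper-band signal divided by lane signal, minus the same ratio at time zero. Breaks need their own measurement.

For the images, I'll work in this order:

1. I'll stain fresh spreads beside rad50S strains at both Red1 levels. A control without breaks might lack aggregates that need them.
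2. I'll check spindles and use Zip1-positive nuclei sampled before prophase exit.
3. I'll trace each full spread, then mask its chromatin with the gaps left open.
4. I'll fix size and low-DAPI criteria for clumps on rad50S and apply them to coded files. Filtering on brightness might erase hyper-resected tracks.
5. I'll record how many nuclei have clumps, out of 100 or more per strain, and retain them all to avoid unequal selection.
6. I'll sum chromosomal signal outside clumps and deduct retained area multiplied by per-pixel background.
7. I'll calculate clump signal over whole-spread signal, with background removed from each, because I can't assume how large that share is.

If rad50S stays well above baseline, or the strain difference depends on my cutoffs, the images stay out of the model. Even if they pass, masking remains unvalidated. Low Red1 really does extend resection, so agreement in direction with the blot won't calibrate fluorescence. I'll give the modelers the blot index, labeled as a relative measure.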